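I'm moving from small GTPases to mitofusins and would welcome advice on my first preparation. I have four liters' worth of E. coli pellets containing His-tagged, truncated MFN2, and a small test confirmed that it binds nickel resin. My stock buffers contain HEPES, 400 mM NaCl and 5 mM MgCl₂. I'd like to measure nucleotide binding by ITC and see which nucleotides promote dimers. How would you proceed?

Replace your early buffers with magnesium-free ones containing 1 M NaCl, and use them from lysis through nickel elution. Follow with overnight dialysis in 20 mM HEPES and 800 mM NaCl, again without magnesium. Keep these stages at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol.

Your stock buffers would give you clean-looking MFN2 that is still loaded with the bacteria's nucleotide and mostly paired already. ITC would undercount sites, and GTP would seem to do little.

Bring in 5 mM MgCl₂ and 150 mM KCl only on the sizing column, in 20 mM HEPES. Include 1 mM DTT except in material meant for ITC. Verify a mass of around 50 kDa by light scattering, and look for leftover nucleotide by running denatured protein on ion-pair HPLC.

Begin ITC with 80 µM protein and 1–2 mM nucleotide in the syringe. Even empty protein can fit below one site per chain, so trust HPLC for occupancy. For assembly, give 50 µM protein two hours with 500 µM ligand at room temperature. GTP and GDP·BeF₃⁻ should yield dimers, whereas GDP, GTPγS and GMPPNP should not.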